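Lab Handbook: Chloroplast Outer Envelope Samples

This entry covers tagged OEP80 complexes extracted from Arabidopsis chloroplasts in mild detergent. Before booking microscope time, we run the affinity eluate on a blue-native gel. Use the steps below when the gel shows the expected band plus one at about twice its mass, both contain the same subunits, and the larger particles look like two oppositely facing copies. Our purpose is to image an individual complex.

1. Screen additives from 20 to 95 °C at 1 °C per minute against buffer and water controls. Delayed unfolding or aggregation identifies candidates.
2. Include a candidate from solubilization through affinity elution, because pairs probably form in detergent and removing them later wastes protein. Try 200 mM arginine, pH checked, although it is unproven for OEP80.
3. Omit it during size exclusion, where it may be unnecessary.
4. Compare treated and untreated concentrates by blue-native PAGE, since stability cannot establish copy number. Keep the lowest dose yielding mostly intact monomers.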